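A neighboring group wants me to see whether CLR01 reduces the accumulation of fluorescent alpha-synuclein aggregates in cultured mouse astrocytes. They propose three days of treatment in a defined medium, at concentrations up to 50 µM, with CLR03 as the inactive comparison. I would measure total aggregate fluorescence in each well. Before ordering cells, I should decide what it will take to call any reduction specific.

I need to know how much of each compound astrocytes can take. In serum-free human foreskin fibroblasts, a day with CLR03 above about 17 µM lowers metabolic viability, yet 50 µM CLR01 is tolerated. Neither figure can be assumed for another cell type, another medium and three days. Still, it warns me against automatically mirroring the doses. If the control reduced fluorescence by affecting the cells, I would underestimate CLR01.

The first plate will therefore carry vehicle and both compounds at 5, 15, 25, 35 and 50 µM, in their medium for the full 72 hours. I will read MTT and count nuclei. I am fixing the pass mark now at 90% of vehicle on both, and each compound gets its own ceiling. A dose that fails on MTT alone needs an independent viability assay before I use it.

The aggregate experiment can then use equal doses wherever both compounds pass, with viability wells alongside. Any higher tolerated CLR01 dose will be reported against vehicle alone. I will order enough cells to run the tolerance plate first.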